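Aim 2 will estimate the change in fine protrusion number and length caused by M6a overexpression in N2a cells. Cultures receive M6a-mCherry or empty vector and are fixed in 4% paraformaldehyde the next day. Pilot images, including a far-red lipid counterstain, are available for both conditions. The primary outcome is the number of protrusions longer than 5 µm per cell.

Outcomes will be traced in mCherry, and an mCherry-tagged, non-tubulating surface membrane protein will replace empty vector. Lipid dyes such as DiI-C18 can leave induced tubules partly unlabeled, so a common counterstain could selectively underestimate the M6a arm.

Any shared staining will use NBD-C6-sphingomyelin. Its better filling is supported only qualitatively, so we will verify counts and lengths against mCherry in the same cells.

Because agreement between channels cannot reveal fixation losses, we will also measure mCherry protrusions live and fixed in each arm. A decline in either outcome will require live acquisition.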